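To find out what the actin-branching complex Arp2/3 does, cell biologists inhibit it with CK-666. In ordinary serum-containing medium, though, treated cells keep plenty of branched actin, and the complex gets too little credit. Serum may weaken the drug or spur the complex on.

To find out what the receptor Draper does, fly geneticists use a classic deletion. Neurons are still pruned fairly normally, suggesting a backup receptor. But this allele makes some protein, probably enough for the job, and a true null consistently disrupts pruning. Both times, incomplete removal makes something important look optional.

**Exercise**

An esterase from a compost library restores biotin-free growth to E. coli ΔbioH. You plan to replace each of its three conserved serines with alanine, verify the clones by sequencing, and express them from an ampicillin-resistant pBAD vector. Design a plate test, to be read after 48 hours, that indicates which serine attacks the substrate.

**Solution**

We are again inferring importance from whether a process survives an intervention, and it may survive simply because a fraction of the activity suffices. The substituted enzyme matches the inhibited complex or scarce receptor, and growth matches branching or pruning. The fraction required is very small, as a few hundred biotin molecules supply a cell. With arabinose driving expression, even the catalytic mutant can complement, making its serine look optional too.

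Geneticists can make a cleaner null, but we must keep the protein and supply less of it. Streak mutants, wild type and vector on M9 containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and ampicillin, in three versions:

- Biotin plates confirm viability.
- Plates with 0.1 U/mL avidin and no arabinose decide the question, provided the wild type grows and the vector fails.
- Plates with avidin and 0.02% arabinose expose residual activity.

Nominate the serine whose mutant fails uninduced, even if arabinose restores its growth.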